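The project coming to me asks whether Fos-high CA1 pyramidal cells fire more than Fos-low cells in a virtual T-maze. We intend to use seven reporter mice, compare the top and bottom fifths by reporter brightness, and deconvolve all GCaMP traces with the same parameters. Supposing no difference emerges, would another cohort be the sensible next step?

Using the same parameters presumes one exchange rate between signal and substance. If either group gets a better rate, it looks richer, however many samples I collect. I remember this from antibody mapping of proteins on DNA, where sites that release extra material, probably by fragmenting easily, show peaks without extra protein.

My exchange rate is fluorescence per spike, and in slices Fos-induced cells get the worse one. The cause is unknown, and their similar decay times and intrinsic electrophysiology give no warning. Probably the same holds in the maze, so more mice would just make me surer of a misleading null.

I should take equal inferred rates as a hint that Fos-high cells fire more or in a different pattern, and spend the next animals on calibration. I'll patch and image adjacent induced and non-induced cells, evoking known spikes and bursts. If responses are near linear, I'll divide the maze's high-to-low ratio of integrated ΔF/F per second by the slices' high-to-low ratio per spike, with uncertainty calculated across mice.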